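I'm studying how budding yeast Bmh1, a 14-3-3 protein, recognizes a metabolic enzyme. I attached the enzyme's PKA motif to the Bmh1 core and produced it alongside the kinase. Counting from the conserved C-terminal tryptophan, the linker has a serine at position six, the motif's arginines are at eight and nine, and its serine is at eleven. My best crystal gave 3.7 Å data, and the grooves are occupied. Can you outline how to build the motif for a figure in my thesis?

First establish whether serine six or serine eleven is bound. Read backwards, serine six has arginines two and three positions before it, just like a normal site. PKA can apparently phosphorylate such a serine, and the segment can enter the groove in reverse. A copied complex would hide this at your resolution.

Calculate maps without peptide, and check that the pocket peak joins a chain and is not lone sulfate. Measure from the bound residue's alpha carbon to that of each nearby conserved tryptophan, including symmetry mates. At 3.5 Å per residue, serine six reaches about 21 Å and serine eleven about 38 Å. A long span excludes six, but a short one leaves both possible.

The deciding step is to trace the tether, count its residues and see which end of the groove it enters. An unbroken path holding only about six residues indicates the linker. Refine feasible sites identically in both directions for each groove, comparing omit density and geometry. If they tie, show only backbone and phosphate and call the assignment ambiguous.

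Evidence for reversed binding is slight, so change serine six to alanine and compare maps. Leave serine and threonine out of future linkers.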